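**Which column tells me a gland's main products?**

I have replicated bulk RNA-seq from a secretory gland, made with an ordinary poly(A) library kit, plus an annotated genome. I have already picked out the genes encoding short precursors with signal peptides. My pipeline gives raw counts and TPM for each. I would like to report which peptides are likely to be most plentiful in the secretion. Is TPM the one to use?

**Best answer:** You need a column your pipeline has not made. Both existing ones include untranslated regions (UTRs). For some peptide genes, the bulk of the signal lies in a long 3′ UTR, with little over the coding sequence (CDS). Such a gene can head a TPM table while contributing hardly any peptide.

Using splice-aware alignments, first correct the CDS annotations, since small genes are often misdrawn. Then calculate these for each sample:

Depth = aligned bases inside the CDS / CDS length

CDS-based TPM = 10⁶ × depth / sum of depths over all coding genes

Rank on the replicate average. Count a mate overlap only once, share ambiguous reads fractionally, and report paralogues together if reads cannot separate them.

Next, open your top genes and the big movers in a genome browser. You want to see reads over the mature peptide. A tall UTR pile beside a shallow CDS means you should believe the new ranking.

Nobody knows how common this is, and the fix lacks benchmarking. It still measures only RNA, so compare with mass spectrometry of the secretion where possible.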